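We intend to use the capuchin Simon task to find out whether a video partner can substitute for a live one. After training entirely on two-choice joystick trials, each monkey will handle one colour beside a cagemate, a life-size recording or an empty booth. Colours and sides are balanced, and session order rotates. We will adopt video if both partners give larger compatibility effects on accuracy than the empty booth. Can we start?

Both of your comparisons lean on one reference condition, and that condition assumes an untrained skill, namely passing up a response. If subjects instead do the same thing on every trial, the reference is stuck at zero, and anything that allows an effect to surface will beat it.

Next to the empty booth, a monkey that always pushes will be half right at each compatibility level. Should the recording merely make it hesitate and respond more selectively, an ordinary spatial effect could emerge, and you would approve video as a social partner on false grounds.

First establish that the solo score reflects selective withholding, since otherwise its zero is built in. The published picture is mixed, so measure go and no-go response rates in your own animals in all three settings. Where both are near ceiling, train go/no-go with centred colours, rewarding either kind of correct trial. Stretch the pause from about one second to your full window, requiring 80% on two consecutive blocks of 40 at each stage. Collect all three conditions afterwards, since the empty booth may then yield the effect too.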